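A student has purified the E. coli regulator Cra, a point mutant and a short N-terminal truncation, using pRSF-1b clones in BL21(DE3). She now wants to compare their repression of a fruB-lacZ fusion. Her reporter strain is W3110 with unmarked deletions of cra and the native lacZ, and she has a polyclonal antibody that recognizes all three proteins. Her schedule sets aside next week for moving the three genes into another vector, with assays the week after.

**1. Her reporter strain has no T7 RNA polymerase. Must she spend next week cloning?**

Not necessarily. It is natural to predict either no protein or a constant trickle, but a high-copy T7lac plasmid can give IPTG-dependent expression in such a host. The yield can exceed the native level of a scarce regulator, which is ample for a reporter assay. Host polymerase may be transcribing through the LacI-controlled operator, although that explanation is untested. Support for the approach is narrow, so she should try her existing clones and let a blot settle the matter.

**2. How should she set up the comparison?**

She should transform the three plasmids and the empty vector into the reporter strain, then grow cultures at 0, 3, 5, 10 and 15 µM IPTG, adding 100 and 1000 µM to cover poor expressers. She should collect them all at OD600 0.6 and immunoblot, normalizing to total protein and including a cra-positive strain to show the native amount.

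From the blot, she picks a separate dose for each construct so that all three proteins are equally abundant. The truncation needs particular attention, because changes near the start of a gene can leave no detectable protein here even when purification from BL21(DE3) went well. If she cannot match all three, she compares only those present at similar levels.

She then measures β-galactosidase at the selected doses, with an empty-vector culture at each one to reveal any effect of IPTG itself. An uninduced clone cannot serve as her Cra-free control, since it may already make the protein.

**3. What would justify new constructs after all?**

If Cra is undetectable, or its band does not strengthen with IPTG, she should move the genes behind a promoter that the host polymerase recognizes. If her question comes to require a true off state, or Cra at or below its natural abundance, she needs a tightly regulated low-copy or chromosomal construct.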